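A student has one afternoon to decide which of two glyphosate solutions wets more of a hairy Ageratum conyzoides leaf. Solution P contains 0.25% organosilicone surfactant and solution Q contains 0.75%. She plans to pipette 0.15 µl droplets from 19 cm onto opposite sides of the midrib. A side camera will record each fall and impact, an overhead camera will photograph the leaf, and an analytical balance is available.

1. The customary score is spread diameter divided by imaged pre-impact diameter. Why would it mislead her?

It picks P. For glyphosate pipetted onto this species, that score drops between 0.25% and 0.75%, although final wetted area grows by about a tenth to a third. Air bubbles are commoner in the stronger solution and enlarge the denominator, which is the leading explanation, though not a settled one.

2. What should she examine first?

She should film about 20 falling droplets of each solution, look for bubbles, and compare their diameters with (6V/π)^(1/3), where V is liquid volume. Here that gives 0.660 mm. A mismatch without bubbles calls for checking the image scale and weighing a batch. If bubbles show up, the first thing to try is omitting those droplets or altering her pipetting, then verifying volume on the balance.

3. What should decide between P and Q?

Settled area should decide, with bubbly droplets noted because they can burst into oversized footprints. She should match liquid volume, height and photograph time, and choose the solution that wets more square millimetres.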